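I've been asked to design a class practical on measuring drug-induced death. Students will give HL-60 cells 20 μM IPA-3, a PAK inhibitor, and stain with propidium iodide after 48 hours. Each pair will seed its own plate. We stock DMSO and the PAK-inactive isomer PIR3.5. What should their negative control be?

The isomer appeals, but "inactive" describes only one target. A control that produces the outcome by itself shrinks or inverts the treatment's effect. I remember that in fly neurons, a disabled blocker of synaptic release can still alter branching, possibly through residual activity.

My equivalent is worse. PIR3.5 can kill most HL-60 cells under these conditions, against roughly a third for IPA-3, so students would decide that IPA-3 rescues cells.

I'll use DMSO. PIR3.5 needs validating in each line, so I'll pilot both compounds at 5, 10 and 20 μM. The handout will say that a toxic isomer leaves IPA-3's mechanism open. Since sparser cells can accumulate more drug, I'll also prescribe one density and have everyone read IPA-3's own fluorescence at one hour, using 405 nm excitation and 450 nm emission.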